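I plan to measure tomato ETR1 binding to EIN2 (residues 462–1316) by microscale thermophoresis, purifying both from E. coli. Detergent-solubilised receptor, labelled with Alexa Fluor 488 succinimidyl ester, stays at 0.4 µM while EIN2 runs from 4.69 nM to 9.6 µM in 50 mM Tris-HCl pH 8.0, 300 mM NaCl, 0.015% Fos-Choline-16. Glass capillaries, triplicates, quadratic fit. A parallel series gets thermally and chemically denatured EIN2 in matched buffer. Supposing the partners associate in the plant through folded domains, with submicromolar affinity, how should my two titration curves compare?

I'll start with whether the range reaches saturation. At 0.4 µM, the receptor depletes free EIN2, but the quadratic fit handles that. Assuming one site per receptor, half-saturation falls at the Kd plus 0.2 µM, so between about 0.2 and 1.2 µM total EIN2. The lowest point occupies at most about 1% of the receptor, and the highest gives about 90% even with a Kd of 1 µM. A Kd below a few tens of nanomolar would be poorly defined, but binding would still show.

Could the detergent run out? I make 0.015% Fos-Choline-16 about 370 µM, roughly thirty times its critical micelle concentration. That gives around 2 µM micelles against 0.2 µM receptor dimers. EIN2 reaches roughly 0.9 mg/ml against 0.15 mg/ml detergent, but this fragment lacks the membrane domain and would have to take up some thirty detergent molecules apiece to exhaust the supply. That seems unlikely for the native protein. Denatured EIN2 could bind more or aggregate, but I'd expect any disturbance only in the top capillaries, where irregular traces or fluorescence would flag it.

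I also wonder whether the dye could spoil the binding surface. At typical labelling of around one dye per receptor, spread over many lysines, only a minority should be modified at the interface. Erasing the curve would require most labelled molecules to be impaired, so a modest affinity shift is the most I'd anticipate.

I therefore expect the two curves to differ clearly. Native EIN2 should give a sigmoidal change in thermophoresis against log concentration, approaching a plateau at several micromolar and fitting a submicromolar Kd. Denatured EIN2, having lost the required folds, should give an essentially flat line, perhaps with scatter or drift at the top, and no meaningful Kd.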